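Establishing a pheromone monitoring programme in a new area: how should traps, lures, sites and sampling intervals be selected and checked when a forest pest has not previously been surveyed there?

Start with a pilot season using a trap and lure proven for the species elsewhere, and verify catches independently. Decide first whether you need detection, delimitation or population trends, because detection favours risky sites while trends need representative, permanent ones.

1. Match the trap to the insect. Sticky deltas suit sparse moths, bucket traps suit numbers that would saturate glue, and multiple funnel or panel traps suit bark and wood borers. For beetles, use propylene glycol in the cups and a slippery coating on the panels.

2. Buy one lure batch for the season, freeze it sealed and handle it with gloves. Replace lures at the stated interval, commonly four to eight weeks. Pheromones can vary regionally, so even an established regional lure may be mismatched. Compare it with any published alternative blends and an unbaited control in at least five randomised blocks. If you know what local insects emit, include a matching blend, even if it omits the classic component. For spruce beetle in New Brunswick, that means MCOL, seudenol and spruce terpenes without frontalin, though it needs retesting elsewhere.

3. Choose about 20 to 30 sites spanning host types and elevations, with two or three traps each, at least 50 m apart. For detection, favour ports, sawmills, nurseries and campsites. For delimitation, use a grid around the finds.

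4. Standardise placement, usually at 1.5 to 2 m, or higher for canopy species. Keep bark beetle traps at least 15 m from live hosts to limit spillover attacks.

5. Set traps two to four weeks before the earliest predicted flight and continue until it has clearly ended. Check weekly in the first year, then fortnightly once the timing is known.

6. Have a taxonomist confirm the first catches, since related species often respond, and keep vouchers. Report suspected regulated pests promptly.

7. Test your zeros by running the same lures where the pest is known to occur, and compare local catches with egg, larval or damage surveys. A lure that works there may still be weak for your population.

Record fallen or saturated traps as missing or compromised, and express catches per trap day. Use the pilot's variation to set next year's trap numbers, and allow several seasons before trusting a damage threshold. If no dependable lure exists, use host volatiles, light traps or direct sampling.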